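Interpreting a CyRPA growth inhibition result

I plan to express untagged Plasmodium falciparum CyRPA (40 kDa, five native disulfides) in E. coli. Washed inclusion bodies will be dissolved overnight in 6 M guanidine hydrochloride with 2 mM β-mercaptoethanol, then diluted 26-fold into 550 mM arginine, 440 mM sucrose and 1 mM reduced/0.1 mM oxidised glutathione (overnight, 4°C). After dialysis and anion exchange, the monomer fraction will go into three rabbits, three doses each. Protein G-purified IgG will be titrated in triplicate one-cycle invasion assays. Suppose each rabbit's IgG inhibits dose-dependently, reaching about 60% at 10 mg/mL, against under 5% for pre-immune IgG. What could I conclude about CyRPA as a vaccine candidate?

My first thought is that five disulfides give refolding plenty of ways to go wrong, and a monomer fraction can still contain misfolded molecules. To undermine this result, though, misfolding would have to explain the inhibition. It would ordinarily divert antibodies towards irrelevant epitopes and weaken activity. Inhibition of live parasites by all three rabbits' IgG suggests that enough native epitopes were present, even if some protein was wrongly folded.

I also wonder about nonspecific effects at 10 mg/mL. However, protein G purification removes most interfering serum components, and equally concentrated pre-immune IgG gives under 5%. Antibodies against E. coli contaminants or adjuvant are unlikely to supply the remaining 55 points or so, especially as only a fraction of total IgG will recognise any one antigen.

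I would conclude that this bacterially produced CyRPA elicits antibodies that inhibit blood-stage parasites in vitro, consistent with blocking invasion, and that it merits further development as a vaccine candidate. Half-maximal inhibition probably requires several mg/mL of total IgG, while the potency of the CyRPA-specific fraction remains unmeasured. The result does not establish protection in people or coverage across strains, so I would next test diverse isolates and quantify the specific antibody needed.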